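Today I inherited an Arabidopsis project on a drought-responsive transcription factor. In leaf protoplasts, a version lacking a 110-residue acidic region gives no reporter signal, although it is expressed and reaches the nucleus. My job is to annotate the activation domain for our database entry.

I can't annotate yet, because that deletion might have disabled an intact neighbor despite normal nuclear entry. I'll make contiguous 20-residue deletions across the region and both flanks, and test fragments lacking the region on a DNA-binding domain. If only a flanking deletion stops activation and that flank works alone, the label belongs there. Wherever a small deletion stops activation, I'll try scrambled or unrelated replacements of the same length. Recovery would mean a probable spacer, for activation only. Any other function needs its own replacement test.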